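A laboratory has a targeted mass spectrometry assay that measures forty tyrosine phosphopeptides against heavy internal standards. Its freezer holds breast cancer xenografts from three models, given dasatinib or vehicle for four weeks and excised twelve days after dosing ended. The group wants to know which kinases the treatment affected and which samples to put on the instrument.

The usual calculation takes the remaining drug fraction as 2^(−t/half-life), gets essentially zero, and rejects these tumors. Its flaw is that it describes plasma.

Start instead from what the assay records:

Light/heavy ratio ∝ input × protein abundance × fraction phosphorylated.

That fraction reflects kinase and phosphatase activity in the cells present. Weeks of dosing might leave retained drug, adapted cells or a different cell mixture, and none need follow plasma kinetics. In practice, dasatinib suppression can last one to three weeks, even during regrowth and without a shared RNA response. So run the stored tumors, expecting decreases.

Dividing by total peptide input gives a corrected ratio, R. Dividing by the panel median would cancel a broad decrease too. Each model's baseline then drops out of:

Effect = log2(R treated / mean R of that model's vehicles).

Test across models with Benjamini–Hochberg correction. Look for consistently negative values in Src family kinases, their substrates, DDR1 and ephrin receptors, and measure total proteins to address the abundance term.

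Evidence for the duration is thin and the mechanism is unknown. Timed collections with tumor drug measurements would test both.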